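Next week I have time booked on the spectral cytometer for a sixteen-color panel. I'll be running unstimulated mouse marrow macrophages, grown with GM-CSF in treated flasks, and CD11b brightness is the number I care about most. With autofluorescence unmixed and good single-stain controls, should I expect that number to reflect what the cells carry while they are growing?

Normally I'd prolong the Accutase step in the incubator until the cells let go, but that warmer, longer digestion shifts CD11b somewhat. Unmixing cannot undo a change made before staining.

I'll digest for 10 minutes entirely at room temperature and gently scrape off the rest. I expect CD11b comparable to an EDTA harvest, with F4/80 still moderately different. That means every marker I quantify needs its own comparison. I'll set aside parallel flasks for 15 minutes of EDTA on ice plus scraping, and compare the panel in matched live-cell gates.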